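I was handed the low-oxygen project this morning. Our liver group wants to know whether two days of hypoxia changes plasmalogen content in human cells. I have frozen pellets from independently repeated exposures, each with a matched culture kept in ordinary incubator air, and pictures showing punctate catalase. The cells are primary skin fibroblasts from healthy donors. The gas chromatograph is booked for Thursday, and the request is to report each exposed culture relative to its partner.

My first question is whether the untreated cells provide a normal baseline. That would fail with IHH, the hepatocyte line immortalized with SV40 large T. It lacks PEX7, so proteins with peroxisomal targeting signal 2 (PTS2) remain in the cytosol, leaving plasmalogens and phytanic acid α-oxidation markedly reduced. Pictures like mine would give no warning, because catalase travels by PTS1. Even β-oxidation would look fine. With those cells I would need a separate thiolase stain and a different model. HepG2 would serve for import or α-oxidation, but its plasmalogens can be so low that I would first have to measure them against control fibroblasts.

These pellets, though, are healthy donor skin fibroblasts. They are already the appropriate normal cells for plasmalogen work, and I have no reason to suspect a missing receptor. The requested comparison is right, so I will proceed.

1. I will match each exposed pellet to its control by donor, passage and harvest date.
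2. I will process partners together by acidic methanolysis, including a reagent blank. This converts the vinyl ether chains of plasmalogens to dimethylacetals and the fatty acyl chains to methyl esters.
3. I will extract the products into hexane, inject them in mixed order and identify the peaks using standards.
4. For every sample, I will divide C16:0 dimethylacetal by C16:0 methyl ester, then calculate the equivalent C18:0 ratio.
5. I will divide each hypoxic ratio by its partner's ratio. I will also look at the methyl ester peaks themselves, since a changed denominator could move the result.
6. I will average the log fold changes within each donor and report the overall change with a confidence interval across donors.

The untreated fibroblasts supply my normal reference within the same assay. I need no additional cell line or rescue experiment, and Thursday's booking stands.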